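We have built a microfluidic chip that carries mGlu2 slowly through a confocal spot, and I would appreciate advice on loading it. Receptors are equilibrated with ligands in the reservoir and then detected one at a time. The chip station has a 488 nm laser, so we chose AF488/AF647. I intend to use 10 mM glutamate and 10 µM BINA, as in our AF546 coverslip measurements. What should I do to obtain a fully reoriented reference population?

Each passing receptor gives a brief flash above the steady light from the surrounding solution. Under 488 nm illumination BINA adds to that light, and flashes it conceals cannot be recovered afterward. Load 1 µM instead of 10 µM. Together with your 10 mM glutamate, this should give discernible bursts and undiminished reorientation. Only qualitative evidence from a single instrument describes the background, so first flow protein-free buffer with and without BINA. Also check that both doses yield the same active fraction on an AF546 reorientation sensor.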